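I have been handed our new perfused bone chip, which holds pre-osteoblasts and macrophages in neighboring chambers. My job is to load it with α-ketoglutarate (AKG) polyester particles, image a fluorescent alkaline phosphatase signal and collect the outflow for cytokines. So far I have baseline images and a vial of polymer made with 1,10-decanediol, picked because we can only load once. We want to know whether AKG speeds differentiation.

Every AKG released brings one diol with it, and perfusion cannot rinse away particles already engulfed. Decanediol particles depress differentiation and strengthen macrophage inflammatory responses, so I could wrongly blame AKG. I need a tolerated diol more than a long-lived depot. I will melt AKG with equimolar 1,8-octanediol and hold it under vacuum at 120 °C for 36 hours. Those particles should aid differentiation while scarcely shifting cytokines. That expectation comes from limited culture work, so I will run untreated, diol-only and size-matched PLGA chips, challenging macrophages with and without lipopolysaccharide.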